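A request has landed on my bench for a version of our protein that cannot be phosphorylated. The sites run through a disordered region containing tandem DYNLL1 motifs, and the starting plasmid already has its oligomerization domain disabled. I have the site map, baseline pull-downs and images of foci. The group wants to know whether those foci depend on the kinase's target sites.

I need to preserve more than the anchors. Swapping a serine five residues upstream can weaken DYNLL1 binding, and a change in the next motif can deepen the loss enough to erase foci in this backbone. I would then wrongly credit phosphorylation. My main mutant will leave each whole footprint untouched, from at least five residues before the anchor to slightly past it. I will mutate sites within footprints separately, alone and together, comparing foci and binding with parent and anchor-disabled controls. If both decline, even with some binding left, the phosphate's role stays open.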